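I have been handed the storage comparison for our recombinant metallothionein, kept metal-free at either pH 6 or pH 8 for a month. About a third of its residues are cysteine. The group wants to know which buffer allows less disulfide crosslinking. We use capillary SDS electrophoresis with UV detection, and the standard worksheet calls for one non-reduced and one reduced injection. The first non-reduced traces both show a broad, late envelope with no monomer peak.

With no monomer in either trace, percent oligomer cannot rank these buffers. One intermolecular bond is enough to put a chain in the late envelope, and further bonds leave it there. If the reduced injection goes to completion, I will just get another tie. I need the region between, where chains with few attachments should come loose while heavily tethered ones remain.

I also cannot assume that the worksheet's reducing condition is complete. With so many cysteines, several percent β-mercaptoethanol might land in the middle of the curve.

First, I will cap free thiols with N-ethylmaleimide as I sample, then exchange both materials into one buffer. That removes leftover blocker, which would consume reductant, and the pH difference, which would itself change the reduction rate.

Second, I will make SDS aliquots of each at 0, 1, 4, 10 and 30% final β-mercaptoethanol. Those levels are a guess, and I need matching blanks to see whether the high ones disturb injection or detection.

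Third, I will hold protein concentration and heating constant, staggering preparation so that every vial waits equally long. The two storage conditions will run consecutively at each level.

Fourth, I will calculate oligomer/(monomer + dimer + oligomer) from time-corrected peak areas. Very large material may never reach the detector, so I will also track total recovered area.

Fifth, I will pick the level where our reference, pH 6, has substantial monomer and oligomer, and lock it for independently stored batches. Monomer should grow at the envelope's expense as reductant increases, and the ranking should hold across levels that give mixtures. The top level measures total protein only if the envelope disappears.

I have no validation of this on a capillary, so those checks decide whether I trust it. My report will call the result resistance to reductant, an indirect measure of crosslinking.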